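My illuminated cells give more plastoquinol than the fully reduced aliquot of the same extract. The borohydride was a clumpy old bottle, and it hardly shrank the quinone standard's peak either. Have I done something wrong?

Your borohydride has almost certainly gone off. It decomposes and clumps as it absorbs moisture, and good reagent should nearly abolish the standard's quinone peak. Your reference was therefore never fully reduced, and its existing plastoquinol probably oxidized during the extra handling, leaving it below the untreated sample.

Get a new bottle of sodium borohydride and test it on the standard first. As a starting point, make about 4 mg/mL (roughly 100 mM) in cold ethanol immediately before use and add it to a final 2 to 5 mM. Leave it for a few minutes in dim light, loosely capped because it releases hydrogen, then inject promptly. The quinone peak at 255 nm should fall by at least 95%, with an earlier quinol peak appearing on reversed phase at 290 nm. Then try an extract, which may need more reagent. Reduction is complete when doubling the dose gives no more quinol.

If the reduced aliquot still reads low, look at its quinone peak. If that is present or grows on reinjection, you have incomplete reduction or reoxidation, so treat each aliquot just before its run. If it is absent, suspect dilution or transfer losses, and add the same volume of plain ethanol to the untreated aliquot. Keep both cold, since evaporation can also concentrate one of them.

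Discard the percentages calculated from the old references, but keep the chromatograms. If you recorded both forms in the untreated samples, you can recover the reduced fraction as PQH₂/(PQ + PQH₂), using separate response factors from the oxidized and freshly reduced standard. Leftover frozen extract can also give you a new total, though its original redox state may have drifted.

Split the new borohydride into small, tightly closed vials in a desiccator, and reduce a standard at the start of each session. Send the old bottle to chemical waste, as it can still be reactive.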